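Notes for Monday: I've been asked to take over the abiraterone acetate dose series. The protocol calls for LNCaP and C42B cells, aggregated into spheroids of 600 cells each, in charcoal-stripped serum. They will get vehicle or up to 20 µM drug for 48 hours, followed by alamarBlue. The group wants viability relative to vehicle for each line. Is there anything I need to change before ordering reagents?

AlamarBlue reports how much dye the cells reduce, so it follows cell number only while reduction per cell stays about constant. I know that this fails in androgen-deprived monolayers of these two lines. There, two days of abiraterone acetate at 10–20 µM drives fluorescence upward with no gain in DNA or ATP, and a blank without cells doesn't catch it. For flat cultures, I would switch to PicoGreen and back it up with ATP.

My lines, drug and timing all match that case. But I'll be treating 600-cell spheroids, and in those the rise doesn't occur with abiraterone acetate in either line. I have no reason to replace the readout on that account.

What the job needs is ordinary care. I'll check that the spheroids start at similar sizes, match the solvent across doses, and give all wells the same dye incubation within the linear range. Then I'll subtract the medium blank and divide by each line's vehicle mean.

I'll order the alamarBlue and run the protocol as written.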